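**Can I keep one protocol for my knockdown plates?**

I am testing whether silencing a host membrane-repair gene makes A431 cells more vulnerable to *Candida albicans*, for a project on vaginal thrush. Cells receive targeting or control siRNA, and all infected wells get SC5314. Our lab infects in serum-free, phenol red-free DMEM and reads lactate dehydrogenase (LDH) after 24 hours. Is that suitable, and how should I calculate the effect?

Yes, your protocol is suitable. The medium becomes a concern with clinical vaginal isolates, most of which filament poorly in serum-free DMEM and can seem harmless unless assayed in RPMI-1640. You are infecting only with SC5314, the reference strain, which makes hyphae and causes reproducible damage in DMEM. You can carry on as usual.

1. Seed equal numbers of cells in a 96-well plate, timing the transfection so that both groups are confluent and the gene is silenced during infection. Confirm the knockdown in spare wells.
2. For each siRNA, assign replicate wells to infection, no infection and complete detergent lysis. Include medium blanks too.
3. Serum-starve both groups alike overnight, then give them 100 µL of fresh serum-free, phenol red-free DMEM.
4. Add washed, counted yeasts in another 100 µL, at your lab's established dose. Give the control wells medium alone.
5. Incubate for 24 hours at 37°C in 5% CO₂. Check that infected wells contain hyphae and that uninfected layers look healthy.
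6. Lyse the maximum-release wells as your kit directs, keeping volumes matched. Centrifuge the plate gently and assay the supernatants, diluting them if necessary to stay in the linear range.
7. Calculate percent cytotoxicity as 100 × (infected − uninfected)/(lysed − uninfected), separately for each siRNA.

Those separate controls matter most in your design. Silencing a repair gene could change cell number or spontaneous leakage, and either could be mistaken for altered susceptibility if you compared raw absorbances. Also make sure that infection leaves the control cells well short of total lysis, so that an increase is detectable.

Repeat with independent transfections and compare the groups as pairs within each experiment. A second siRNA against the same gene will help exclude off-target effects.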